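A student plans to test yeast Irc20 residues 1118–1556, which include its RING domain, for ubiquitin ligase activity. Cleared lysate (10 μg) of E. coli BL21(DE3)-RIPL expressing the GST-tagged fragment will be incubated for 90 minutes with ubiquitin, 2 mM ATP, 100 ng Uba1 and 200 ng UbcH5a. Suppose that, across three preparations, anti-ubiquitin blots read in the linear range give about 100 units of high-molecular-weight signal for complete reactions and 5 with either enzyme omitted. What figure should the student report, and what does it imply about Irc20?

I first wonder what the lysate could contribute besides Irc20. Laboratory E. coli has no canonical ubiquitin conjugation system, and the fall to 5 units without either enzyme shows that cross-reacting proteins and aggregated ubiquitin contribute little. A bacterial protein would have to cooperate efficiently with UbcH5a to explain the rest, which is unlikely in this strain. Bacterial proteases and ATPases would mostly reduce the signal.

Then I consider GST. It supplies lysines that can accept ubiquitin, and its dimerisation can help a RING work, but it does not activate an E2. It could affect the amount and location of the product without creating ligase activity.

I also note that omitting E1 or E2 does not measure what those two make together without an E3. UbcH5a can form some conjugates alone, but 200 ng is roughly 0.5 μM in a typical 20–25 μL reaction. At that level I would expect mostly small products, and this background would need to be a strong high-molecular-weight smear to overturn the reading.

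I would report about 95 units above background, or 20-fold over the omission controls, described as E1- and E2-dependent ubiquitin conjugation. The likeliest meaning is that Irc20 residues 1118–1556 have E3 ligase activity in vitro. A matched GST-only lysate would confirm the attribution, and a RING cysteine mutant would establish RING dependence; I expect both to be near background. The figure is not a catalytic rate, and it does not identify a substrate or show what full-length Irc20 does in yeast.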